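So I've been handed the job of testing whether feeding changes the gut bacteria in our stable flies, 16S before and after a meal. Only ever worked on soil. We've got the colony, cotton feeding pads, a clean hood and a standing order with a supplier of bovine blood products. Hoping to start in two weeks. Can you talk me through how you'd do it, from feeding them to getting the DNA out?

Your soil methods mostly transfer, but guts carry far fewer bacteria, so contamination matters more.

1. Order one lot of citrated bovine blood without antibiotics. Set up five cages of same-age flies that have never had blood.
2. Sample before feeding, then offer blood at 37°C on sterile pads for 30 minutes. Collect engorged flies and sugar-fed controls at 24 hours, adding 72 hours to test persistence.
3. Chill, rinse in 70% ethanol and sterile PBS, and dissect in the hood. Pool five guts per cage, group and time, and freeze at −80°C.
4. Bead-beat and extract with PowerSoil Pro, eluting in 50 µL.

Sequence the blood, used pads, extraction blanks and a mock community too, since bacteria in the meal can mimic colonisation. Practise dissections and confirm amplification this week.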